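Test more than one N-terminus before rejecting an effector

In transient expression assays in flax and tobacco, a genuine rust effector can lose most or all of its ability to trigger cell death when its predicted signal peptide is removed, yet cause strong necrosis at full length. Candidates are usually screened without the signal peptide because the immune receptors act inside the plant cell, but rejecting one on that construct alone is unsafe. Relying on full length alone is also unsafe: in flax, an effector can give a response only with its signal peptide removed.

Signal peptides are usually about 15–30 residues long, and cleavage predictions are imperfect. One possible explanation for the lost response is that an unusually long prediction overshoots and removes residues the mature protein needs. Alternatively, the shortened protein may accumulate poorly. Including full length helps under either explanation.

Obtain the whole coding sequence and test both the full-length protein and the predicted mature form. For an unusually long prediction, add staggered truncations, including a second predictor's boundary. For a 36-residue prediction, start with deletions of 20, 26 and 32 residues. These can give strong necrosis in tobacco where the predicted mature form gives none, although the vector may contribute to that difference. Give each truncation an in-frame start codon, retain the stop codon, and use one 35S vector throughout.

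Suspend Agrobacterium at OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone. Infiltrate flax with and without the resistance gene and score after 8–10 days. For tobacco, mix effector and resistance-gene cultures 1:1 and score after 5 days.

To check a suspect boundary, infiltrate the inactive truncation beside the nearest active construct in the same vector. A persistent difference implicates the truncation.

Each failure is known from one Melampsora lini effector: AvrL2-A at its 36-residue SignalP 4.1 boundary and AvrM14-A at full length. The usual design works for AvrM14-A, whose predicted signal peptide is an ordinary 20 residues. Other long predictions, other pathogens and newer predictors are untested, so treat a negative from a single construct as inconclusive there too.

By default, test every candidate both at full length and as the predicted mature form, and add staggered truncations for unusually long predictions.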